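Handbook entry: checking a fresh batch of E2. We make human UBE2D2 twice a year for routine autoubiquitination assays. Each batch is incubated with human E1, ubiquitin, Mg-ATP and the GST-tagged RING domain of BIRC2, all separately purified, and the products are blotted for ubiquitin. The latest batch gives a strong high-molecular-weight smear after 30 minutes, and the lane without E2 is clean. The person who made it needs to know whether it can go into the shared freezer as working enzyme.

Most people would leave out each component in turn and accept the batch if only the complete reaction makes a smear. That is the right procedure here.

The reading becomes unsafe when the ligase has its own catalytic cysteine, particularly with a truncated HECT construct. Such a ligase may make chains in the presence of an E2-like protein that cannot carry ubiquitin, even though the no-E2 lane is clean. A catalytically dead E2 and a thioester assay are then needed. Our ligase, however, is a RING domain. It forms no ubiquitin thioester and relies on the chemistry of the E2, and UBE2D2 is an established partner for it.

1. Assemble the complete reaction with the new batch. Run the previous batch beside it at the same concentration, so that a weak preparation will stand out.
2. Set up four more tubes lacking E1, E2, ligase or ATP, making up the volume with buffer. These reveal contaminating activity and conjugates that form without the ligase.
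3. Incubate all tubes together for 30 minutes, since differences in time or temperature change the amount of product.
4. Stop with reducing sample buffer and heat. This removes thioester-linked ubiquitin from E1 and E2, so that it is not mistaken for product.
5. Blot all samples for ubiquitin on one membrane, so that they share an exposure.
6. Release the batch if its smear resembles that of the previous batch and the omission lanes lack it. If it is weak, recheck the protein concentration and repeat.

The latest batch already has its complete and no-E2 results. Once the remaining lanes pass, label it as active and freeze it in aliquots.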